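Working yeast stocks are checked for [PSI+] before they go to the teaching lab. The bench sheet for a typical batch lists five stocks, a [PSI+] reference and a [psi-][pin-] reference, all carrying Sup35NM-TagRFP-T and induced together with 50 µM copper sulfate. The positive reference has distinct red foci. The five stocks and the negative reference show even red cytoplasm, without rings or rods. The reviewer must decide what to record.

Record such stocks as [psi-], using the normal sign-off.

1. Read the construct name. Even red fluorescence is unreliable when it comes from Sup35NM-mCherry, which often hides the prion, probably by shedding soluble fluorescent fragments. This batch used TagRFP-T, which does reveal existing aggregates, so that concern does not apply.
2. Look at the positive reference. Its foci establish that this plasmid and this induction could display the prion on the day. That is what gives an evenly lit stock its meaning.
3. Enter the proportion of cells with foci for all seven cultures. Stocks that match the negative reference and fall well below the positive are scored negative. There are no rings or rods to log as signs of new aggregation.
4. Attach the routine independent confirmation, such as a semi-denaturing agarose gel for SDS-resistant Sup35, so that the record does not rest on images alone.
5. Release the confirmed stocks. Repeating the images in green or investigating reporter cleavage is unnecessary, because the reporter has already worked in a known carrier.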